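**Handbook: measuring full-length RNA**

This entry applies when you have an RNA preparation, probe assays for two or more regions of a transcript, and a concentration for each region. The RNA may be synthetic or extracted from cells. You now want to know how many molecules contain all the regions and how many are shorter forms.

Separate totals cannot show which regions share a molecule, so detect them together by RT-ddPCR.

1. **Match reverse transcription to the sample, because any uncopied region looks missing.** For two regions on purified synthetic RNA, try one-step, inside droplets. It can approach electrophoresis even around 9 kb, where hexamer or oligo(dT) cDNA can lose linkage. For overlapping cellular transcripts spanning up to nearly 3 kb, make cDNA in a tube using SuperScript IV and one gene-specific primer just downstream of the most 3′ amplicon. Multiple primers would split the copy.
2. **Validate on RNA of known integrity.** Both workflows can make whole molecules appear broken, and results vary between labs for unknown reasons. Compare your control's intact fraction with electrophoresis.
3. **Work cold without vortexing.** Real breakage also creates short forms.
4. **Keep positive droplets below 20% and Poisson-correct the linkage.** Unrelated fragments sometimes share droplets and imitate complete molecules.
5. **Report only the assayed span.** Outer sequence is unverified, and single-primer cDNA omits fragments lacking the priming site.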